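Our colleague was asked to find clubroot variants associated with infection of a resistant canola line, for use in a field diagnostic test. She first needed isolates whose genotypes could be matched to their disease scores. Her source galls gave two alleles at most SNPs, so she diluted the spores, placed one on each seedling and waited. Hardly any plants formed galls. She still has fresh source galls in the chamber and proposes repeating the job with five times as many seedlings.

Her poor return is normal for lone spores, and scaling up would mostly buy more healthy plants. She should make one infected host cell the starting unit. It delivers thousands of spores, so most pots become infected, yet the isolate is usually close to uniform. The likely explanation, still an inference, is that a single genotype predominates within a cell.

She should digest mature gall tissue with 1% cellulase and 0.5% pectolyase in protoplast buffer for 90 minutes, then select unbroken cells without internal boundaries. Each must be rinsed through water drops until no loose spores remain, gently vortexed with beads, and applied to its own pot of three susceptible seedlings.

A leftover mixture would blur the link between variant and disease score. She should therefore sequence the source and every isolate to at least about 40×, filtering identically and keeping minor alleles at 5% or above. Isolates whose mixed SNPs exceed roughly 1% of called SNPs need isolating again. Several passing isolates per gall can then be scored on the resistant line.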